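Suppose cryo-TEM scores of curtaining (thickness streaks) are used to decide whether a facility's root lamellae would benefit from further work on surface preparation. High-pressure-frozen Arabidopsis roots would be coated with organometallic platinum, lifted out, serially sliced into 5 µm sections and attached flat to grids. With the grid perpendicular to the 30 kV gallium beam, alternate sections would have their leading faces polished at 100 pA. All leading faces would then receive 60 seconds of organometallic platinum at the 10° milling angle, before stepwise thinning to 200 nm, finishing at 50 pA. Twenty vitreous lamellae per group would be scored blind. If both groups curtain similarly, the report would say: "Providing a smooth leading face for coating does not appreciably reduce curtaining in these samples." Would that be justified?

A curtaining score registers thickness streaks in the finished lamella, whether they arise from leading-face roughness, uneven platinum protection or differences in milling rate within the root. Similar scores could mean that smoothness matters little, but would also result if polishing never produced a smoother face.

Alternating sections balances position along the root, blinding limits scoring bias, and requiring vitreous lamellae excludes crystalline ice. Twenty per group could reveal a large effect. None of these establishes what the polish does.

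With the grid perpendicular to the beam, the ions strike the section's broad upper surface and travel down its 5 µm leading face. That upper surface was exposed by serial slicing, after the first platinum coat was applied. The second coat arrives only after polishing. The polish therefore enters through an unprotected surface, where slicing ridges, redeposited material or frost can seed grooves down the face. A current of 100 pA should limit this damage, but does not ensure smoothness. Whether such an uncapped polish suppresses curtaining varies from lab to lab.

The subsequent coating may preserve those grooves. During thinning at 10°, the beam meets the face nearly head-on, and the uneven edge can seed new streaks through the lamella. Both groups could thus curtain similarly because both had rough faces, even if a truly smooth face would help considerably. This is an unmeasured risk, but the final TEM scores cannot exclude it, and the facility could abandon surface preparation precisely when it needs improving.

The sentence is therefore not justified by similar scores alone, which would show only that this polishing step gave no detectable benefit. Before drawing a conclusion about smoothness, image the leading faces of both groups by low-dose cryo-SEM just before the second coating, and confirm that the polished faces are smooth and the controls appreciably rougher.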